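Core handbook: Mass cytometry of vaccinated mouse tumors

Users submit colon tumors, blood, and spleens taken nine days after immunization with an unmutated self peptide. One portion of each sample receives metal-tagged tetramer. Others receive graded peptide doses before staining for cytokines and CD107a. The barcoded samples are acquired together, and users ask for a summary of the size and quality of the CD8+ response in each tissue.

1. Never express cytokine producers as a share of tetramer-positive events. Metal-tagged tetramers also need adequate receptor density and affinity, whereas plentiful peptide can trigger cells they miss.
2. Subtract backgrounds and calculate tetramer percentage over highest-dose IFN-γ percentage. Suspect missed cells if blood gives about one and tumor gives less. This direction has limited support, so verify it per experiment.
3. Grade quality by cytokine signal per responder, degranulation, and dose curves normalized to their plateaus, against spleen. Merely counting positives hides weak responses.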